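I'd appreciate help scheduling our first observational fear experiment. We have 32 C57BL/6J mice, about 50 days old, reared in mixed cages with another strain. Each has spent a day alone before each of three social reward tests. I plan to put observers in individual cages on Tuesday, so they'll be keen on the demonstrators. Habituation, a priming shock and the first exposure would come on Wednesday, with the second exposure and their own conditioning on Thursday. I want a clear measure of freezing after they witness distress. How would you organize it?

Cancel Tuesday's move to individual cages. Although it sounds like a way to increase social motivation, young C57BL/6J observers with repeated day-long isolations behind them freeze less after those two days alone. Most of the loss appears during their own tone–shock trials, so Thursday's data could wrongly suggest that the strain learns weakly.

I would organize the week as follows.

1. On Tuesday, mark the observers and leave them with their familiar cagemates. Groups of four work well. Assign half to witness tone–shock pairings and half to hear tones only.
2. On Wednesday, carry out habituation, the single priming shock and the first session of hearing and smelling the demonstrators. Return every observer to its group afterward.
3. On Thursday, give the second session and test about 15 minutes later. Mice can wait alone for that interval and still show enhanced freezing.
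4. Condition them with a shock that keeps freezing below ceiling.
5. Score the initial tone-only responses separately from responses after direct shocks begin. The first set gives the cleaner measure of socially acquired fear.

You should see more freezing during direct conditioning than your original schedule would produce. Whether isolation removes some of the benefit of witnessing distress or lowers conditioning or freezing generally is unsettled, but keeping the groups intact is right in both cases.

Should that distinction become a project of its own, randomize cages from a single cohort to group or solitary housing and run them side by side. Give both arms clean cages 24 hours before habituation, and split each into shock witnesses and tone-only controls. Then compare freezing during direct conditioning. If isolation mainly lowers it in the witnesses, it reduces the observational boost. If it lowers both equally, the effect is general.

For this week's question, keep all 32 mice with their cagemates whenever they are not in a procedure.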